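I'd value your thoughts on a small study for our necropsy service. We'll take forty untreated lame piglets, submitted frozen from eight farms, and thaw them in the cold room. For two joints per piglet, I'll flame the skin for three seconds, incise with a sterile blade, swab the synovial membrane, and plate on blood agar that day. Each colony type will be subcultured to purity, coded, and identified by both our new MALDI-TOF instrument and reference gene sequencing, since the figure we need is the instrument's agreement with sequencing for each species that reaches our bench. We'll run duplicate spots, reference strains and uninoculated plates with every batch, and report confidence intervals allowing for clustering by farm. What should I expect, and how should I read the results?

You will probably recover a mixture of joint pathogens, such as Streptococcus suis, Streptococcus dysgalactiae, Staphylococcus hyicus and Trueperella pyogenes, along with skin and gut organisms and some sterile plates. A brief flaming may leave surface bacteria alive, and thawing can allow postmortem spread, so a colony could represent either infection or contamination. That would matter if you were diagnosing the lameness, but a contaminant still reaches your bench and needs naming, so it is a valid test of the instrument.

Freezing may remove fragile organisms, and plain blood agar will largely miss Glaesserella and mycoplasmas. This limits which species you can assess without distorting the comparison for those that grow.

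The more relevant question is whether agreement or disagreement could arise for reasons other than the instrument's performance. Mixed cultures could produce mismatches, but you subculture to purity. Poor spotting or a bad batch should show in the duplicates and reference strains, contaminated media should show on the uninoculated plates, and coding prevents one identification from steering the other. Repeatedly isolating one farm's clone could make agreement look more certain than it is, which your clustered intervals address, although only approximately with eight farms.

I would expect high agreement for common species, with more unidentified or discordant results among coagulase-negative staphylococci, less familiar streptococci and environmental organisms. Some will reflect gaps in the instrument's library, and others close relatives that the sequenced gene separates poorly, so a mismatch does not automatically mean the instrument is wrong. Species represented by only a few isolates will remain uncertain even if every one matches.

Go ahead as designed. Read each species' figure, with its isolate count and interval, as agreement with sequencing for organisms recovered from frozen submissions by this method, without taking it as evidence of what made the piglets lame.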